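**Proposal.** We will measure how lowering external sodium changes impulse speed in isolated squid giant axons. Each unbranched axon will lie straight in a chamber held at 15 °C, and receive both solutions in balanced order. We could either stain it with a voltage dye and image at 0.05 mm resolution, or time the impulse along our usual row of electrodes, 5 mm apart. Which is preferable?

**Review.** Temperature drift is the obvious concern, and the regulated chamber answers it.

I also considered the sparse sampling, since unseen structure can contribute to a reading, much as air pockets probably make a protein gel seem weaker than its network is. In mouse cortex, coarse grids make complex waves look planar and fast, and can invert a comparison, probably by blending different directions of travel.

That requires a front with room to head several ways between sensors. An impulse in one straight, unbranched axon has a single route, of the same length in both solutions. Distance divided by delay therefore gives its mean speed, and imaging would only add labour and light damage.

Use the electrodes. Fit position against arrival time, and compare the slopes within each axon.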